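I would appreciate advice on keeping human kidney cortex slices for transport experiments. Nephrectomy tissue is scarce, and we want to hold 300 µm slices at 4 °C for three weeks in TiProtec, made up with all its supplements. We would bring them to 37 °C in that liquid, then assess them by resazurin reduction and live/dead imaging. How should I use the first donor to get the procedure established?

Use that donor to choose the formulation. TiProtec's iron chelators reduce the resazurin (Alamar Blue) signal of human lung slices after three to four cold weeks and rewarming in the same liquid, even when live/dead images look alike. Whether kidney shares this penalty is unsettled, and chelators protect many cell types from cold.

Hold three matched groups for 21 days: complete solution, solution lacking deferoxamine and LK 614, and complete solution washed out before warming. Measure resazurin reduction when transport experiments would begin. A shared penalty would put the chelator-free group above the unwashed complete group. Take the most active condition forward, staying with complete solution if they are similar.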